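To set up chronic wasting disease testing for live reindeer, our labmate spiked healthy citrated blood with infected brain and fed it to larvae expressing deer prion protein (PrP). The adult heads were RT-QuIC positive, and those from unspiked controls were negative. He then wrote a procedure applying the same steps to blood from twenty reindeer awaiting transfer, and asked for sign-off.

I would withhold approval, because the spike shows only that brain prions remain detectable when mixed with blood. Blood from an infected animal makes PrP flies weaken and die early while their heads stay RT-QuIC negative. His procedure could clear infected reindeer.

Replace the spike with blood from a confirmed case. Run it alongside buffer and uninfected blood, keeping citrate, fraction and storage alike, in both PrP flies and non-PrP flies sharing their driver.

Then replace the endpoint. Follow three vials of 15 age-matched, mated females per condition as they age. At a fixed interval after tapping down, count the top and bottom zones and compute (N + top − bottom)/(2N) for N flies. Compare per-vial slopes with the uninfected-blood group. Significantly faster decline in PrP flies alone means presumptively positive. Log deaths three times weekly and compare by log-rank test. Repeat if controls fail, climbing and survival conflict, or both genotypes suffer.

Field accuracy is unknown. He should fix his cutoff using known donors, check it on a separate blinded panel and confirm positives independently.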